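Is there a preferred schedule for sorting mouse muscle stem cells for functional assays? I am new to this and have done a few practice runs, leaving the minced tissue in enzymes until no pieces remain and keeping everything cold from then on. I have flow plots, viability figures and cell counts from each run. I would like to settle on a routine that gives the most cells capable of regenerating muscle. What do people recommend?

Plan for roughly 40 minutes in enzymes, with stress kinase inhibitors present from dissection onward. Waiting for every piece to dissolve leaves the earliest released cells in warm digest, where active p38 and JNK push them toward activation and death. They can sort cleanly and still have lost potency.

Your working mix is 10 µM SB202190 for p38 together with 2.5 µM SP600125 for JNK. A tenth of that suffices in the dissection dish and washes. All other solutions, including the antibody, sort and collection buffers, need the whole dose.

Set a timer for 20 minutes at 37 °C. When it rings, allow the pieces to sink and pipette the liquid into inhibitor-containing buffer on ice. Repeat once with new enzyme solution and combine the harvests. Extend this only as far as a time course shows you must.

To confirm that it works, include a vehicle control. Protected cells should stain less for phospho-HSP27 and phospho-c-JUN after digestion, and roughly twice as many should divide by 48 hours. Fos will still rise and PAX7 protein will still dip, even in a good preparation.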